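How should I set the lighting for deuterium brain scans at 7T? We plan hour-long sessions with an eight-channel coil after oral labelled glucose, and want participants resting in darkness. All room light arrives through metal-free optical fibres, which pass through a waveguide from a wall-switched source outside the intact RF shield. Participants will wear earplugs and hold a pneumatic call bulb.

**Best answer:** Pairing a faint signal with equipment that is only nominally off does raise a question, because a small remainder of activity can loom large in a sensitive measurement. With ordinary fittings, a darkened magnet room can still be noisy at 46 MHz, probably because the drivers remain energised. That is why people cut the lighting at its breaker.

For that to happen, though, there must be lighting electronics inside the shield, or wiring to carry their noise in. You have neither. Your fibres don't conduct, and the source sits outside the enclosure, whatever its power supply is doing.

Settle the participant, warn them about the dark, close the RF door and use the wall switch. Check that you can still monitor them, and scan as usual.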